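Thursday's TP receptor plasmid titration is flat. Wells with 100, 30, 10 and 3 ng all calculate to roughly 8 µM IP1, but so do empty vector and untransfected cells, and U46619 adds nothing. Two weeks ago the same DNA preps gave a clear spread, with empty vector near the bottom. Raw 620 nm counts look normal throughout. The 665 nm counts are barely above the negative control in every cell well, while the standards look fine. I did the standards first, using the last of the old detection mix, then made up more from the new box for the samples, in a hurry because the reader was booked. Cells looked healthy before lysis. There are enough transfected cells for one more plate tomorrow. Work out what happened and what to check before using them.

My best bet is that the IP1-d2 acceptor was left out of the new detection mix, or badly overdiluted. The assay is competitive, so missing FRET reads as high IP1, and your 8 µM is just the signal floor. Normal 620 nm counts show that the donor antibody went in, while the standards look fine because they got the old mix. This plate says nothing against your DNA or cells.

Less likely, the new d2 is bad or was wrongly reconstituted, or IP1 standard went into the mix by mistake. Check which vials were opened and how much is left.

Before using the cells, run a cell-free test with zero IP1, top standard and a no-d2 control, comparing any leftover Thursday mix with carefully made reagents from the new box. Read after an hour. Zero IP1 should give a strong 665 nm signal. If only the fresh reagents work, it was the preparation. If both fail, try another d2 vial or lot and contact the supplier. If both work, dilute a Thursday lysate tenfold to check for real saturation.

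If you still have Thursday's plate, add d2 to a few wells and reread. Recovery would confirm the omission, though I wouldn't use the numbers.

Tomorrow, use the same reagent preparations for standards and samples. If detection still isn't working, stimulate, lyse and freeze the plate at −80°C until it is.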